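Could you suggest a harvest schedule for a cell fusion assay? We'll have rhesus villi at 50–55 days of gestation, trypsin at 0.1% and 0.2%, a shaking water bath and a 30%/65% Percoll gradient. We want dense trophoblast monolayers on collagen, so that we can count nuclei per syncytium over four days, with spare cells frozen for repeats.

The choice that matters is when to stop collecting. A method that recovers only part of a mixture favours whichever members respond to it most readily, and they may be unusual in other ways. An antibody used to purify HIV envelope protein, for example, can select molecules with unusually complete sugar coats, possibly because they fold better.

Trypsin is your selector, and a brief digestion favours loosely held material. You would get thin, mixed cultures, and might blame poor fusion on the biology when the cells simply lacked neighbours.

In rhesus villi of this age, the good trophoblasts come out late, though nobody has established why. The first three digests give few cells, which attach and freeze poorly and often carry vimentin as well as cytokeratin 7. The next five are far richer, and the stroma you might fear is minimal after Percoll and plating.

At 37 °C, give ten unshaken minutes in 0.1% trypsin and ten in 0.2%, then six shaken half-hours in 0.2%. Use only rounds 4–8, bringing each to 10% serum. Pool, filter, spin on Percoll for 20 minutes and wash the interface cells. A day after plating, confirm that at least 90% carry cytokeratin 7 without vimentin.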